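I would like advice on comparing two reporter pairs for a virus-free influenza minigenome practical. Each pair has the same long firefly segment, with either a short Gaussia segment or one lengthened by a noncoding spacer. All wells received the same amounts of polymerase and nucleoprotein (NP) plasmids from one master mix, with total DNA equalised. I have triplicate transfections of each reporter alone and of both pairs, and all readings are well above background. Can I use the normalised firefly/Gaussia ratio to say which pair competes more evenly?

Yes, that ratio answers your question. It needs more care when support plasmids differ between conditions. Raising polymerase without NP, for example, can depress the firefly-alone reading and so lift the ratio even though the mixed wells give less light. Your wells all received the same support mix, and both pairs share one firefly-alone reference, so that shift cannot explain a difference between them.

Go ahead with the standard calculation. Subtract background, and then calculate R = (F together / G together) / (F alone / G alone) for each pair, where F is firefly and G is Gaussia. Use the matching Gaussia construct for each G alone value, which accounts for any difference in how brightly the two constructs express by themselves.

Calculate R separately for each transfection and compare the pairs on a log scale, showing the replicate spread. Values below one mean that competition favours Gaussia, and the pair closer to one competes more evenly. State the support doses alongside your conclusion. You do not need a polymerase or NP titration for this comparison.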